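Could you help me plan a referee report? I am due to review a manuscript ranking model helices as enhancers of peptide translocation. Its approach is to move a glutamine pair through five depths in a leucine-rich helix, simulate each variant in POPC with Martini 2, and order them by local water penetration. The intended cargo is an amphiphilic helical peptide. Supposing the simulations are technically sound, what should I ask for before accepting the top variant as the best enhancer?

Make the link between water and crossing your main request. In this type of model, water entry is greatest with the polar pair at intermediate depth, whereas the barrier generally falls all the way toward the center. A central pair depletes midplane lipid tails without recruiting more water, and that depletion accounts for a considerable share of its effect. It can even be slightly drier than a near-terminal pair and still help more. I would organize the report as follows.

1. Ask for central, intermediate and near-terminal variants to be compared with a fully hydrophobic helix. Findings vary among laboratories, so the authors should establish the depth dependence for their own setup.

2. Request 1 μs simulations of each helix alone in the membrane, with replicas, since water counts may be separated by just a few percent.

3. Specify two averages. One is the number of tail beads within 2.0 nm of the helix laterally and 0.5 nm of the midplane. The other is the number of water beads within 2.5 nm laterally and 2.0 nm of the midplane. A tail count below the reference shows depletion. Their existing trajectories may serve.

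4. Require crossing barriers for the central and wettest variants if those averages disagree on the order or cannot separate the designs.

5. If they want a numerical ranking, suggest trying depletion relative to the reference, with ties settled by water. They should present that order as tentative, since it may not match the barriers.

6. Have them confine their conclusions to the model. Claims about other cargoes, force fields or real membranes need direct crossing comparisons of central and shallower variants.

If the ranking rests on water alone, recommend major revision and ask that the central glutamine variant remain a leading candidate.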